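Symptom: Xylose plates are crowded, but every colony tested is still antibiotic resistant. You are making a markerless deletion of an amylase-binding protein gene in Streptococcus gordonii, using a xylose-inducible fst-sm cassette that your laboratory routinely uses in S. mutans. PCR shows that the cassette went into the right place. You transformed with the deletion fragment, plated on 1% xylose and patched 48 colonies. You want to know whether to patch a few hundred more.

Such plates arise when induction fails to stop cells that still carry the cassette, so unchanged cells swamp the rare recombinants. The repressor variants XylR(A7S) and XylR(A7T) work equally well in S. mutans. In S. gordonii, expect roughly thousandfold selection from A7T and essentially none from A7S. Few strains have been checked, so verify this in yours.

1. Stop patching. Sequence xylR, especially codon 7, along with the promoter, ribosome binding site and toxin gene. Check the host for a matching antitoxin.
2. Build an A7T insertion at the same locus and compare it with your current one.
3. Plate dilutions of several clones. Divide CFU/mL without xylose by CFU/mL with xylose to get R. Require at least 1,000, with normal uninduced growth.
4. If both fail, test another locus.
5. Repeat the replacement beside a no-DNA control. Screen ln(0.05)/ln(1 − p) colonies, where p = f/(f + 1/R) and f is the replacement frequency. At f = 0.001, a 95% chance of success takes five colonies with R = 1,000, but thousands without selection.
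6. Confirm marker loss, sequence the edit and complement any phenotype.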